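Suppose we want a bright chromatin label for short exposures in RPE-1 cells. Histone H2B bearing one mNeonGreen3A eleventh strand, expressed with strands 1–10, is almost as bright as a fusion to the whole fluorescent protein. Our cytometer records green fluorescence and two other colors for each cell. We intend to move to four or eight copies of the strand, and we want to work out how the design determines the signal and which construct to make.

The usual approach repeats the native strand between spacers, which wrongly assumes that each mNeonGreen3A copy stays as available as a lone one.

To see the consequence, write a cell's green signal approximately as

S = E × n × f(n) × q,

where E is tagged protein abundance, n is copy number, f(n) is the fraction of strands complemented, and q is the signal per barrel.

A reference fluorophore expressed from the tag's transcript tracks E. Thus B(n), the median ratio of green to reference, is roughly proportional to n × f(n) × q. If q is constant,

gain = B(n)/B(1) = n × f(n)/f(1).

Four native copies give little more light than one, implying that f falls almost as fast as n rises. The likely reason is that repeats stick together. That mechanism comes from a moderately confident prediction, so measurement must decide among the remedies.

1. Find residues that lower f but contribute little to the fold. Modeling the free array and inspecting the barrel points to the tail, whose aspartate and two methionines are dispensable and whose methionines join a hydrophobic cluster.

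2. Cut every repeat back to positions 1–13. Append one or two aspartates for possible repulsion, and try each version with phenylalanine 12 changed to the more polar tyrosine. Preserve the five-residue glycine-serine spacers.

3. Keep H2B attached, since unfused arrays are dim. If synthesis fails, double the units through BglII/BamHI ligations.

4. Since f(1) cannot reveal contacts between repeats, measure variants as arrays alongside the native array. To avoid limiting f through partner shortage, transfect a fourfold excess of marked large-fragment plasmid at constant total DNA. Calculate B in marker-positive cells.

5. Since a small B(1) inflates gain, also compare B with intact mNeonGreen3A.

6. Verify an unchanged emission spectrum and examine high expressers for aggregates, especially at eight copies.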